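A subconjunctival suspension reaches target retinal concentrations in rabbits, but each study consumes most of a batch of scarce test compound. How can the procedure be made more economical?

Start by finding out how much compound actually enters the rabbits, because preparation losses and overfill can exceed the dose. For one study, compare the amount weighed out with what was delivered, what remained in vessels and syringes, and what was still in the depot at necropsy. Then tackle the largest loss.

1. Cut dead space. A standard syringe and detachable needle can retain 50 to 100 µL, as much as a whole dose. Fixed-needle insulin syringes retain only a few microlitres. Backfill them individually and confirm that the suspension passes without clogging.
2. Make less suspension. Mill concentrated material in a small vessel, rinse the beads with the vehicle you'll use for dilution, and store it in conical vials. Aim for 10 to 20% overage.
3. Shrink the injection. A compact depot of slowly dissolving particles can give several times the retinal level of a large, dilute one, possibly because less is lost to conjunctival vessels and lymphatics. The gain is uncertain for your formulation, so compare your current volume with the same dose in the smallest you can deliver reproducibly, perhaps 5 to 20 µL from a Hamilton syringe.
4. Lower the dose if that raises exposure or much of the depot remains. Release from a poorly soluble solid often rises less than proportionally with mass, so the surplus may mostly buy duration you don't need. Compare the current dose with a third and a tenth, using about three eyes each at your last time point.
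5. Reduce reflux. Inject slowly through a tunnelled track, then compress the entry for 30 seconds. Posterior sub-Tenon's placement puts the depot closer to the target and may permit a smaller dose.
6. Dose fewer eyes. Collect exposure, tolerability and biomarker data from the same animals, keep only the informative terminal time points, and practise with placebo.

I'd change the syringes and batch size immediately, then run the volume and dose comparisons. Assay a few mock injections after any handling change, and hold particle size constant so that your existing exposure data remain useful.

If the depot is nearly exhausted, the volume is already minimal and handling losses are small, there is little to save by this route. Move screening to rats, which need roughly 5 µL, or, if the route is negotiable, use intravitreal dosing, which usually needs far less compound but requires its own tolerability check.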